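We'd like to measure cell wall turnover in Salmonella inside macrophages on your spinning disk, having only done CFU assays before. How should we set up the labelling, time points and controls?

I'd label the bacteria in broth, infect, and measure the label remaining in fixed samples. Prelabelling avoids loading macrophages with probe that would keep incorporating during the chase.

1. Use Salmonella expressing constitutive GFP or mCherry. Grow them as for your CFU assays, with 0.5 mM HADA present for several generations, then wash three times. Check that the 405 nm line is available.
2. Seed macrophages on number 1.5 glass and infect at an MOI of about 5 to 10. Spin to synchronise uptake, allow 20 to 30 minutes, then wash and call this time zero. Use gentamicin at 100 µg/mL for an hour, then 10 µg/mL.
3. Fix at 0, 1, 2, 4, 6 and 8 hours in 4% paraformaldehyde for 15 minutes. Fix some inoculum too, keep everything dark and image promptly.
4. Include unlabelled infections for background, a parallel broth chase, and labelled, fixed bacteria fed to macrophages to estimate loss without bacterial activity. Compare labelled and unlabelled CFUs once to check fitness.
5. Collect stacks with a 60x or 100x oil objective at roughly 0.3 µm steps. Set exposure on time zero without saturation and keep it constant. Find fields using the fluorescent protein, because HADA bleaches quickly.
6. Segment on the fluorescent protein and record background-subtracted HADA and bacterial volume. Aim for 50 infected cells per time point in three independent experiments.

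The main trap is mistaking dilution for turnover. Division halves the average signal per bacterium without any wall loss, so sum the signal over each microcolony. Even then, report label loss, since enzymes can remove HADA without dismantling the wall. Mount at neutral pH, as acidity dims it.

If the blue signal is too weak, try alkyne-D-alanine with a bright azide dye after fixation. To study synthesis later in infection, pulse infected cells for 30 minutes just before fixing. Start with a pilot at 0, 2 and 6 hours.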